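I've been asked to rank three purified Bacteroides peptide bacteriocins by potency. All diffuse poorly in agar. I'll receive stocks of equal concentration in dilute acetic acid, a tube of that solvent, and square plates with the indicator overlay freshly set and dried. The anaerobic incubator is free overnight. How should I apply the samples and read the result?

These peptides will sit mostly on the surface, and I'll identify each sample by its place. That could be risky, since a loose deposit can travel when liquid runs across it. It is probably why pouring top agar over old producer spots gives streaks and far-off patches, which are real inhibition but can't be assigned by position.

That needs a flow after the peptide is down, though. My overlays will already be solid, and nothing will be poured afterward.

An ordinary spot titration will do, then. I'll put 5 µl of each twofold dilution on a normal grid, include the solvent control, let the drops dry and incubate. I'll credit each clear spot to the sample placed there, and rank by the lowest inhibitory concentration.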